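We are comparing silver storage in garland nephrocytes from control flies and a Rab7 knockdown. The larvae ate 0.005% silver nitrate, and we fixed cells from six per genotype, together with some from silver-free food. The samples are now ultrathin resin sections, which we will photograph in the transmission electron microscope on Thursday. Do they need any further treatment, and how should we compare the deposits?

You can image them as planned. Silver inclusions need extra treatment when they are photographed in brightfield, where they may be faint yellow until a brief, equal UV exposure browns them. Your pictures will be formed by electrons. Silver scatters electrons strongly whatever its visible colour, so UV development has no role here.

Code the grids so that the operator does not know the genotype. Select cell profiles by a systematic rule, such as every second profile containing a nucleus, and use the same magnification and accelerating voltage throughout. Examine the silver-free samples first, because lysosomes can contain other dense material and heavy-metal stains can leave precipitates. If any deposits are ambiguous, X-ray microanalysis can confirm that they contain silver.

For each profile, measure the area of deposit-containing compartments and divide it by the cytoplasmic area. Note whether the deposits lie inside membrane-bound vesicles. Average the profiles from each larva, and compare the genotypes with larvae as the replicates.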